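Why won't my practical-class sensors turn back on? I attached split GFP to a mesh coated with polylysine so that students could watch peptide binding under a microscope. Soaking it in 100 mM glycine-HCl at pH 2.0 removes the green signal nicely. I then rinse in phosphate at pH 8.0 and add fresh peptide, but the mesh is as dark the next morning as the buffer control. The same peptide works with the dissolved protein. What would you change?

Add 1.25 M NaCl to your glycine, then wash three times in 100 mM sodium phosphate, pH 8.0, also with 1.25 M NaCl. Without that screening, acidic residues bordering the vacant site probably latch onto the polylysine during refolding and exclude your peptide. Aim for 1.0–1.25 M, because 0.5 M tends to leave sensors unresponsive and 1.5 M leaves blanks bright. That explanation and range come from limited work on Ultrabithorax fibers, so check neighboring concentrations against peptide-free controls, and confirm that your coating stays attached.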